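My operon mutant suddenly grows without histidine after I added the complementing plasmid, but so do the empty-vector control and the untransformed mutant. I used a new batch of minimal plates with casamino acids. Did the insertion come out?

Almost certainly not. Casamino acids contain histidine, so your new plates are feeding the mutant, which explains why all three strains grow. Acid hydrolysis of casein destroys tryptophan, but histidine survives.

Remake the plates without casamino acids. If the strain needs other amino acids, add them individually at about 20 to 50 µg/mL, or use a defined histidine dropout mix. Wash the cells twice in saline to limit carryover, then streak or spot dilutions of all three strains and the wild type on plates with and without 20 µg/mL histidine. Leave out the plasmid antibiotic so that every strain can be compared.

- If only the wild type and complemented strain grow without histidine, the insertion is fine and complementation works.
- If the complemented strain also needs histidine, check expression and whether the insertion is polar on downstream genes that the plasmid lacks.
- If the mutant controls still grow well, suspect another histidine source or a mixed or mislabelled stock. Remake the supplements, restreak from the freezer, and run PCR across the insertion site. A few isolated colonies would instead suggest revertants or contaminants.

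Allow two or three days, since growth will be slower without casamino acids, and score single colonies because heavy streaks can grow faintly on carryover. You shouldn't need to repeat the transformation.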